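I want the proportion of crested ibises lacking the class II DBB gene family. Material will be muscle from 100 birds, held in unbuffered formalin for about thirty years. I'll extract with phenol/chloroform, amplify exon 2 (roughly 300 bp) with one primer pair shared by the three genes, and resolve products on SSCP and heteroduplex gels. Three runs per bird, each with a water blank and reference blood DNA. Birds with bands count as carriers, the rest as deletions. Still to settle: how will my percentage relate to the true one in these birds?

Imagine that every water blank is clean, every blood reference gives sharp bands, all three runs agree, and the percentage is still wrong. The unchecked step would be whether each muscle extract contains amplifiable DNA. The reference shows that the reagents work on good template, while repeating a bad extract mostly repeats its failure.

That is very likely here. Unbuffered formalin becomes acidic, causing depurination and strand breaks on top of formaldehyde crosslinking. After thirty years, surviving fragments will probably be mostly around 100 bp or shorter, and phenol/chloroform can lose DNA still crosslinked to protein. You need an intact nuclear stretch of about 300 bp. Even modest failure would matter: if 20% of birds truly lacked the family and half the carriers failed, you would report 60%. I would expect failure in well over half.

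Primer mismatch could also hide carriers, but a carrier needs only one of its gene copies to amplify. In a species with so little genetic diversity, and with primers that work on reference birds, that is a much smaller concern. Contamination could create a few false carriers, but is unlikely to offset widespread failure when the blanks are clean.

Your percentage will therefore overestimate the true deletion frequency, probably severely, and could approach 100% whatever the birds' genotypes. It will mainly measure DNA preservation. Pilot a few specimens with a single-copy nuclear control at least as long as the target, ideally in the same reaction, and score control failures as untyped. If most fail, as I expect, use a formalin-adapted extraction with targets and matched controls of roughly 60–100 bp, or obtain blood, feathers or frozen tissue. A short assay across the deletion junction, if known, would give positive evidence of the deletion, although these specimens may be too damaged even for that.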